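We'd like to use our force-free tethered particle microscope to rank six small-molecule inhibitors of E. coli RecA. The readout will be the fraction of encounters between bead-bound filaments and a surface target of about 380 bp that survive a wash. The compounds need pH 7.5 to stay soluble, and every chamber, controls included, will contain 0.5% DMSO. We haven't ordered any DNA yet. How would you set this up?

Solvent effects would be most people's first concern, but matched DMSO keeps them from masquerading as inhibition. What concerns me is that you are measuring a decrease in an event that may be hard to start at all. If one molecule must pry its way into another that offers no loose end, successes can be rare, probably because entry is limiting. A signal already at the floor has nowhere to fall.

An ordinary 380 bp duplex would put you there. Fully paired targets this short give next to no RecA exchange in this assay at pH 7.5, so potent and useless compounds would look the same. Blunt targets do somewhat better at pH 6.5, but your solubility rules that out.

Order primers for a target with single-stranded flanks. The anchored strand should match the invader as its full complement, and the outgoing strand should stop 35–40 nucleotides short of each end. Anneal the two and gel-purify the hybrid, because uncovered anchor strands could catch beads without any exchange.

Uninhibited RecA should then convert roughly 10–20% of encounters into stable tethers, against about 1–3% with ADP or no protein. Confirm that window in your DMSO buffer before titrating. Since the flanks may let the reaction begin by RecA-assisted annealing, the ranking won't specifically describe initiation within intact duplex. Retest the best compounds with the bead on the outgoing strand, where inhibition should reduce its release.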